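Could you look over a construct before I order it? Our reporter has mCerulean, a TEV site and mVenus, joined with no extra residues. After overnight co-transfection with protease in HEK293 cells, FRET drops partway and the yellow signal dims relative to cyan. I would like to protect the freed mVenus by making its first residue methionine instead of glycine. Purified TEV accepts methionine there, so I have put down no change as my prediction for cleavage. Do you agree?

Predicting no change would probably overestimate cleavage badly. Your partial drop suggests that much of the reporter survives the night uncut, probably because folded mVenus obstructs the site. With cutting already slow, methionine could leave FRET almost at the protease-free level.

Order a version that retains glycine and has a charged spacer of roughly ten residues before mVenus. Compare it with the original at one modest protease dose, calculating R as corrected FRET efficiency with protease divided by that without. Expect R near zero and better acceptor survival, but verify both, since few reporters have been characterized.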